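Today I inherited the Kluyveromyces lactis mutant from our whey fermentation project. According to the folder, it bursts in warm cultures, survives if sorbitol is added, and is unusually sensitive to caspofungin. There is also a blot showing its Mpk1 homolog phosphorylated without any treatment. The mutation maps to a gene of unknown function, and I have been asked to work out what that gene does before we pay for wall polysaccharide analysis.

These data tell me that the wall is stressed, but stress depends on the load as well as the structure. If the cells retain glycerol, they could be reinforcing their walls against high turgor. Sorbitol would ease that pressure and caspofungin would block the reinforcement, so my folder would look just the same.

I need three things before ordering anything. First, I'll suspend washed log-phase mutant and parent cells in water at an A600 near 0.7 and track the fraction of turbidity remaining in 150 µg/ml Zymolyase 20T. Enzyme-free tubes will reveal bursting from water alone. Next, I'll assay glycerol inside unstressed cells and divide by culture density. Finally, I'll block glycerol synthesis and recheck every phenotype. Baker's yeast needs both GPD1 and GPD2 removed, so I must find all their counterparts here.

Quick digestion with ordinary glycerol and no rescue would justify the wall analysis. The opposite pattern would send me toward glycerol handling. This reasoning comes from one Saccharomyces background, so I'll want all three results to agree in our species.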